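Bacteria that fail to settle in a tube are easily written off as not sticky. Settling, however, also requires cells to meet and build clumps heavy enough to sink. A surface protein can leave it unchanged while making a centrifuged pellet slower to disperse.

Likewise, a faint diffraction line in electron microscopy can suggest that few motor proteins coat a microtubule. The line requires regular order, so plentiful but wobbly motors look scarce. In each case, a real property is hidden by a second condition going unmet.

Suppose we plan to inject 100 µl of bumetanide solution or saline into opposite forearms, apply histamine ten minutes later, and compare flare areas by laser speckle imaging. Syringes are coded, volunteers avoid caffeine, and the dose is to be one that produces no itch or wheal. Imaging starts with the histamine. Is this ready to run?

The dose is cleared by one kind of response and the experiment scored by another. Vasodilation corresponds to stickiness or binding, while sensation and swelling, like sinking and diffraction, take something more. Any unnoticed dilation would be booked to histamine, exaggerating enhancement or concealing inhibition.

On laser Doppler images, 100 µl of saline can give about 3 cm² of flare, and 1 mg of furosemide can add 3–4 cm² without itch or wheal. Laboratories disagree, and for bumetanide under speckle imaging this is only a suspicion, so check first.

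1. Image each site before injection and throughout the ten-minute wait.
2. Run drug and saline both with and without histamine.
3. Calculate drug minus saline within each volunteer.
4. Interpret the difference with histamine only after comparing it with the difference without.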